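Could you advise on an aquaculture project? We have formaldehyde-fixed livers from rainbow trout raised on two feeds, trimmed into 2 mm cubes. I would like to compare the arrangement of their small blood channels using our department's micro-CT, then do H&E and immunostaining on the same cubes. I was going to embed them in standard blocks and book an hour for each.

Test one narrow, unstained paraffin core first, scanning for many hours with drift correction and phase retrieval. An hour on a whole block will probably miss these faint channels. Liver performs inconsistently across laboratories, so verify the images against that core's histology.

If channels remain indistinct, freeze-dry fixed, unstained cubes and scan them dry, letting air supply the contrast. Then rehydrate, embed and stain. Architecture should largely persist, though perhaps only 30% of the volume will remain. This needs validating in trout, so measure shrinkage and test each antibody against conventionally processed tissue.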